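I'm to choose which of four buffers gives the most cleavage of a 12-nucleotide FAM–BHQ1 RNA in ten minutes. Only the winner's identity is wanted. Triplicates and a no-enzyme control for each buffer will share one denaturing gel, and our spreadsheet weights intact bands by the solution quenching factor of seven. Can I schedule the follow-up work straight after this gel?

A contaminated buffer could fake a win, but its no-enzyme lane would expose that.

The seven is imported from another setting, and imported figures skew estimates toward their source. A culture-adapted reovirus, possibly through higher titer, similarly promises more sequencing reads than field isolates deliver. In a denaturing gel BHQ1 can lose most of its quenching, probably by chemical modification, so my spreadsheet may well put cleavage far too low.

To change my decision, though, the error must reorder the lanes. For product and substrate signals P and S, P/(P + f × S) rises with P/S for any positive factor f. Every lane shares one probe and one gel, so the order survives.

I'll rank the lanes, name the buffer whose replicates rank highest, and book the follow-up as planned.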